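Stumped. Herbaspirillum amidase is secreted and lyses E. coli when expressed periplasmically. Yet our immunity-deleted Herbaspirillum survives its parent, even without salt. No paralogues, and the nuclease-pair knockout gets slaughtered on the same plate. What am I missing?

My best bet is that Herbaspirillum has a second layer of protection, possibly in its cell wall, so self-competition misses a working toxin. The nuclease result shows that delivery works, but losing immunity only matters if the recipient is intrinsically susceptible, and survival without salt argues against mild damage being osmotically rescued.

Check by using E. coli as prey. First inactivate the attacker's nuclease and other antibacterial effectors, which would mask the amidase, and confirm that it still secretes Hcp. Compare active and inactive amidase in that background against prey carrying an empty vector or your immunity gene. The inactive version should kill no more than a secretion mutant, or you may have missed an effector. Amidase-dependent killing that the immunity gene prevents establishes the pair.

To learn why kin survive, the quickest discriminator is to express the amidase with a Sec signal peptide in the immunity mutant itself. Include a catalytically dead version and the wild-type host, and confirm periplasmic protein by blot. Survival points to the first two causes below, and lysis to the third.

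1. Its peptidoglycan is a poor substrate, or damage is repaired quickly. Incubate purified enzyme with Herbaspirillum and E. coli sacculi and compare the products by LC-MS. If only E. coli is cut, look for altered stem peptides or crosslinks, then delete the likely modifying enzyme, such as an L,D-transpeptidase, in the immunity mutant. Try exponentially growing prey too, since wall composition changes in stationary phase.
2. Something unrelated in sequence protects it. This becomes likelier if its isolated sacculi are cut. A paralogue search would miss an unrelated immunity protein or an envelope stress defence. Check small exported proteins encoded nearby, especially if the gene you deleted fails to rescue E. coli, since you may have removed the wrong partner.
3. Too little amidase arrives. Secretion into medium and toxicity on overexpression don't establish a lethal delivered dose. This becomes likelier if E. coli prey also survive. Retry your mutant at 10:1 attacker to prey, watching for rounding or bulging that colony counts would miss.

If the mutant resists direct expression and no candidate emerges, run Tn-seq in that background against the parent and an amidase-dead attacker. Insertions depleted only by the parent should identify the protection. Use catalytic substitutions for these attackers, because deleting effectors can impair firing.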